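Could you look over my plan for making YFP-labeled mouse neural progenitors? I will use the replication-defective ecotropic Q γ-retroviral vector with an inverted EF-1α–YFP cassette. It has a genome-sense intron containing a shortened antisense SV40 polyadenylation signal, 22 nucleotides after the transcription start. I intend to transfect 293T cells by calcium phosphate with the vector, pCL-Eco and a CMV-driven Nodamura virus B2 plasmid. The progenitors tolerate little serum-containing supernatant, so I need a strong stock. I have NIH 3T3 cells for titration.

You will get a stronger stock by dropping the B2 plasmid. Your intron is designed to terminate the transcript that opposes the vector genome, and it does more for titer alone than B2, an RNA interference suppressor, does alone. When ecotropic Q carries that intron in an inverted EF-1α cassette, adding B2 to the 293T producers lowers the yield. Here is how I would proceed.

1. Keep the construct as it is. The intron belongs 10–30 nucleotides after the transcription start, and yours is in range.

2. Prepare the precipitate with 2 μg of vector and 2 μg of pCL-Eco for every 9.5 cm² well. Nothing needs to replace the B2 DNA.

3. Collect supernatant on your normal schedule, however dim the producers look. The intron silences their YFP, and it is designed to be spliced away before the genome is packaged.

4. Count and seed NIH 3T3 cells, add a range of supernatant volumes, and measure YFP once it has had time to appear.

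5. From a well with fewer than 25% positive cells, calculate transducing units per mL as positive fraction × cells seeded ÷ mL added. Expect something near a million.

6. Divide the units you want to apply to the progenitors by that titer to get the volume.

The scientist writes back, "What is B2 actually doing wrong? Would you tell me something different if you knew?"

The expert replies, "The cause hasn't been pinned down. The protein might interfere with genome packaging. Alternatively, its plasmid might burden the transfection or compete with the CMV promoter that drives your vector genome. Knowing which would matter if you wanted to add other plasmids, but leaving this one out removes all three possibilities. Save B2 for inverted cassettes without the intron, and make this stock with just the vector and pCL-Eco."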